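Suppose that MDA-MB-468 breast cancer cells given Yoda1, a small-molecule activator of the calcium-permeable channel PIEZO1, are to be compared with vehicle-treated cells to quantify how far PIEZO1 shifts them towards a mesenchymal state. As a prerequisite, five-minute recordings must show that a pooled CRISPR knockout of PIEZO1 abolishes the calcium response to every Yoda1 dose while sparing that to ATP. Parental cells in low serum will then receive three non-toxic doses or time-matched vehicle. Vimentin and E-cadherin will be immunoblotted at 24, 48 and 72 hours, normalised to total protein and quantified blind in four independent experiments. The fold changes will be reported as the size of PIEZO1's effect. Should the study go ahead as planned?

The knockout test will establish that the calcium response to Yoda1 over five minutes requires PIEZO1, and the preserved ATP response will show that the cells can still signal through calcium. A pooled knockout may contain unedited cells, but if the response disappears at every dose, too few remain to undermine that conclusion.

Our reported quantity, however, is a protein change after one to three days. Seventy-two hours is 864 times the recording window, and a calcium indicator cannot see actions that bypass calcium. Yoda1 is hydrophobic, and low serum leaves less albumin to bind it, so it has ample opportunity to enter membranes and reach other targets. If it slowly altered a kinase pathway or caused mild stress, vimentin could rise or E-cadherin fall without any cell dying. The prerequisite would still pass. Dose dependence would not settle matters, because other targets also respond more as concentration rises. Comparing treated parental cells with vehicle therefore combines the effect through PIEZO1 with everything else the compound does, which could either inflate or mask the channel's contribution.

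Could the culture conditions themselves shift the markers? Low serum, solvent and increasing density all might, but time-matched vehicle cells share that background. Measurement bias also seems unlikely. Total protein normalisation avoids relying on a cytoskeletal loading control that might change with cell state, and four independent, blinded experiments are reasonable for detecting substantial shifts. Yet repetition would reproduce an off-target effect just as faithfully as a real one.

We should amend the study before proceeding. Whether Yoda1 acts independently of PIEZO1 here is uncertain, but we can be sure the present design would not tell us. We should put the knockout pool and matched non-targeting control cells through the same doses, vehicle and immunoblot time course, then report PIEZO1's effect as the ratio of their Yoda1-to-vehicle fold changes. Any shift that persists in the knockout should not be credited to the channel.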